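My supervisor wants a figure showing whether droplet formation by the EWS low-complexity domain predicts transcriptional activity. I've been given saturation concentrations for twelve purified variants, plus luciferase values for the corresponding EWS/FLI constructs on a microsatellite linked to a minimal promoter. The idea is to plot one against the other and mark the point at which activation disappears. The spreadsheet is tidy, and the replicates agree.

Before plotting, I need all twelve measured on the native NR0B1 promoter, about 1.6 kb including the start site, beside the same repeat in isolation. Some of my apparent zeros could reach wild-type levels there and be partly active at endogenous genes. My cutoff would then describe only the bare repeat. I'll plot each reporter separately and label a variant inactive in these assays only if it matches an EWS-domain deletion on both. The evidence for such splits is thin, so I'll check representatives, including negatives, by knockdown, rescue and RNA sequencing.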